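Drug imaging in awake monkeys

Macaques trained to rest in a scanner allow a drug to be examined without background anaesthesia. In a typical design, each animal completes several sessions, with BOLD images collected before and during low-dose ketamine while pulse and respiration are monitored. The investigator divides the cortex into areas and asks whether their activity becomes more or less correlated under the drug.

Denoising can decide the answer, because structured artefacts survive even careful physiological regression. In humans, ketamine changes tend to be increases after physiological or tissue regression and decreases after independent component analysis (ICA) cleaning. Whether monkeys match this needs checking in your data.

Identify noise components by spatial ICA in each run, and remove them jointly with motion and physiological terms. Compare directions with and without ICA. Then add phase-randomised ICA and physiological regressors to a tissue-and-motion model to see whether regressor count alone reproduces any reversal. Favour ICA, but report both, since it can overclean.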